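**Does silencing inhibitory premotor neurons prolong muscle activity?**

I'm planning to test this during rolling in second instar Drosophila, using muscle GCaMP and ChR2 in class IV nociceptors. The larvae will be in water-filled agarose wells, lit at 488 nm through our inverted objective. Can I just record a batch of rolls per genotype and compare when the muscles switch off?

You need relaxing views for that, and your arrangement normally gives them in only about a fifth of rolls, even though larvae turn both ways equally often. The rest show contraction, which is good for onsets but unreliable for endings. Check the phase in roughly 20 rolls per genotype. If few show relaxation, you can test lighting from the opposite side, collect more rolls or, if that's too costly, try activating the downstream Goro neurons. Neither change of stimulus is a demonstrated fix, so go with more rolls unless a recount shows improvement.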